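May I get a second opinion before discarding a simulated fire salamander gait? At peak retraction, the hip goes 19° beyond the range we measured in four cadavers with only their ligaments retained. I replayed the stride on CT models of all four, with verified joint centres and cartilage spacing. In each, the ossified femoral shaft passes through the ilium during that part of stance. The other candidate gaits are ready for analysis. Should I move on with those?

A cadaver range records only how far a few joints were moved, so living animals can sometimes exceed it. That matters when a boundary reflects cautious loading or the soft tissues of particular individuals. In those circumstances, 19° alone would be weak grounds for rejection, and you would compare it with specimen variation and poses recorded in life.

Your gait, though, sends the femur through the ilium in every specimen. Greater torque or slacker ligaments would not make that pose possible, and you have already verified the joint placement and spacing that could have produced a false collision. Discard it as planned.

Record the affected frames and the depth of overlap, save an image of the collision, and give bone interpenetration as the reason for exclusion. Add a bone contact constraint so that the optimiser does not return to this solution. Then continue with the other candidates, applying the same routine checks for collision and disarticulation. You need neither further cadaver testing nor live recordings to make this decision.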